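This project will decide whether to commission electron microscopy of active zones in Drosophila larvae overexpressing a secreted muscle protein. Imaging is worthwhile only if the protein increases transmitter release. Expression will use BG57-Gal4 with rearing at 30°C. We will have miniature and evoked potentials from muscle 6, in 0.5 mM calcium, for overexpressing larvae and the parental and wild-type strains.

A quick comparison with wild type could commission microscopy for an inert protein. Under these conditions, the driver alone makes miniatures about 35–40% smaller and quantal content about 50% higher, leaving evoked potentials nearly normal.

We will therefore rear heterozygous driver controls alongside the other groups, measure their offset from wild type, and test overexpression against the driver. Quantal content, calculated as mean evoked amplitude divided by mean miniature amplitude, will be read beside both amplitudes. Microscopy will proceed only if release exceeds the driver's level.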